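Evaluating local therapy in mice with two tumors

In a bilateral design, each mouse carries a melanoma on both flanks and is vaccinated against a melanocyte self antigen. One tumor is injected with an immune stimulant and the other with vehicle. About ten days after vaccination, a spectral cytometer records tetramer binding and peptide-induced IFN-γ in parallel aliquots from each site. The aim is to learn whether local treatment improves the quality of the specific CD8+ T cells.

Pairing controls for differences between animals, but it does not make IFN-γ producers per tetramer-positive cell a valid measure of quality. Recently primed cells in either tumor may fail to retain tetramer and still respond weakly to saturating peptide. A treatment that merely restored staining would lower this ratio and appear harmful.

Quality must therefore be measured directly. Stimulate cells from each flank with a tenfold peptide series, confirm a plateau, and express every response as a proportion of that sample's top-dose response. Higher values at intermediate doses mean better functional avidity. Among IFN-γ producers, also compare cytokine intensity, TNF-α coproduction, and surface CD107a, with spleen as the reference.

For abundance, show both background-corrected frequencies and treat neither as complete. Divide the tetramer frequency by the IFN-γ frequency for each tumor and for blood. A result below one in a tumor, with blood near one, suggests that staining missed cells at that site. The effect has not been characterized widely and has no standard correction, so determine it separately for each flank.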